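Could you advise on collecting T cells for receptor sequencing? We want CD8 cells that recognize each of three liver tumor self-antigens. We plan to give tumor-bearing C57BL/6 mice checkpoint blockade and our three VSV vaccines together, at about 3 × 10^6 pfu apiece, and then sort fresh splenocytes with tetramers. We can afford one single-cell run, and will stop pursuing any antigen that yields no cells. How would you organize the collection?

Settle the date first, because you are giving a process of unknown speed one chance to show itself. In that position people reach for the customary interval, which was established on things that respond readily, and then mistake an unfinished process for an impossible one.

Plant biologists can misjudge Impatiens buds this way. The standard two or three days with gene-transferring bacteria achieve little, while six work well, and nobody knows why.

Your customary interval would be the antiviral peak at days 7–10. Sorting then could spend your only run on background events, and persuade you that there are no receptors to find.

CD8 responses to a VSV-encoded self-antigen can keep building between days 10 and 30 after the last dose. At your dose per vector, one can be undetectable at the first date and clear at the second. That rests on IFNγ measurements for a single antigen, so I can't promise a sorting yield.

Book the sort for about day 30, and begin treatment early enough for the mice to reach it. Before committing the sequencing reagents, stain a small sample beside one from mice given blockade and the same total dose of irrelevant vector. If an antigen is still negative, give its vaccine alone at 10^7 pfu, and look late again before giving up on it.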